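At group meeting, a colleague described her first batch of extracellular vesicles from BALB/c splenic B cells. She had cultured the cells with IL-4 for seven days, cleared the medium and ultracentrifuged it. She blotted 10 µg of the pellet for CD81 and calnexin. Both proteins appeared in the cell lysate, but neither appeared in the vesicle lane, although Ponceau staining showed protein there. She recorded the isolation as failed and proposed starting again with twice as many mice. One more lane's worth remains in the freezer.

The blot does not justify calling this a failure. CD81 is not reliably detectable in vesicles from IL-4-only cultures, even when the cells themselves express it. It becomes strong with LPS. Switching to CD63 would probably disappoint too, since that becomes strong with LPS plus IL-4. The marker to use under her conditions is CD9.

Before using more mice, she should confirm an anti-mouse CD9 antibody on a known positive sample and process cell-free medium exactly as she did the culture, because serum can add CD9. She should then run the remaining 10 µg in non-reducing SDS buffer with both controls and lysate, check Ponceau, and cut near 50 kDa. CD9 should appear at 22–27 kDa on the lower half, with the upper half probed for calnexin.

Clear CD9 above the medium control, with calnexin again confined to the lysate, would show that her isolation passes. As the evidence for this marker pattern is limited and qualitative, that blot also serves as her own check of it.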